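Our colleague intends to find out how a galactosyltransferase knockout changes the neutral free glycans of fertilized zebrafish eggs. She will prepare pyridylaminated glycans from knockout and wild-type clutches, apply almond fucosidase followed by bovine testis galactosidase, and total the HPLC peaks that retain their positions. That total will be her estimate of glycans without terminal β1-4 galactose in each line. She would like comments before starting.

Her total could count galactosylated glycans as galactose-free, distorting the knockout's effect. Egg glycans thought to end in Galβ1-4Gal can resist this galactosidase, and their α1-3 fucose can resist this fucosidase, to an extent still unmeasured. She should pair every peak in both lines with an LC-MS composition, treating hexoses beyond the core and one galactose per antenna as possible caps. Absence requires a digest shown to cleave a capped, fucosylated standard, or independent structural analysis. Until she has either, she should keep those peaks out of the total and report them as unresolved.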